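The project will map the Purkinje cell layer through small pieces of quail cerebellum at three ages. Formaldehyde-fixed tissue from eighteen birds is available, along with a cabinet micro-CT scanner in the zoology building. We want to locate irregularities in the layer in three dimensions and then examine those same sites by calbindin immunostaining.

Before committing the series, we will scan a narrow, unstained paraffin core for many hours, apply drift correction and phase retrieval, and compare the slices with stained sections from that core. A routine short scan is unlikely to suffice, because laboratory sources are weak and brain differs only slightly from wax. Careful scanning can resolve cerebellar nuclei, but experience is uneven across laboratories, so our own comparison will decide. If the layer is distinct, all birds will be imaged in paraffin.

Only inadequate contrast will prompt freeze-drying, which puts air in the tissue spaces. Spare fixed pieces will pass through acetic acid, phosphate-buffered saline, ultrapure water and ethanol before snap-freezing and lyophilisation to constant mass. We will scan them unstained, held rigidly in a dry, closed tube, then rehydrate, embed and section them.

The modest evidence for this alternative concerns liver, which keeps its general architecture and remains stainable but can shorten by a third. For cerebellum, we will measure shrinkage, look for ice damage, and verify calbindin labelling against neighbouring tissue processed normally.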